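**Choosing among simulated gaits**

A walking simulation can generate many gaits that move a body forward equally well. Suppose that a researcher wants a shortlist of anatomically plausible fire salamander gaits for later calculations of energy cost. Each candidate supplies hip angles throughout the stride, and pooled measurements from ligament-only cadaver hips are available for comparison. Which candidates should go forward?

Discarding everything outside the cadaver range risks discarding normal walking, which in at least one fire salamander reads about 20° beyond the pooled extension limit. Reject candidates for bone interpenetration, disarticulation or a far greater departure from a pool screened for leftover muscle and sparse sampling.

For an excess near 20°, have a colleague independently repeat the pelvic registration for the disputed and nearest cadaver poses. Discount a gap that vanishes or falls within repeat error. If it remains, try comparing whole strides from living animals. Leave the limits unchanged, and carry that candidate forward as unconfirmed.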